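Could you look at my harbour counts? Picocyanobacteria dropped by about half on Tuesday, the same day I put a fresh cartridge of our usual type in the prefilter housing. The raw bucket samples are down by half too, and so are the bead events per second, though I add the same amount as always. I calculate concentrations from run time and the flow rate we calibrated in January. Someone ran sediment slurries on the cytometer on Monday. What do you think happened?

Most likely Monday's slurries partly blocked the cytometer's sample line, so it is drawing about half the volume your January calibration assumes. The beads fell by the same factor as the cells, which points to the measurement, and the bucket samples clear the new cartridge because they never passed through it.

- Check the flow first. Weigh a tube of water before and after a ten-minute run, taking 1 mg as 1 µl. About half the January rate would confirm it.
- Backflush, run the manufacturer's cleaning solution or 10% household bleach for ten minutes if permitted, then rinse with filtered water and remeasure.
- If flow stays low, check the rate setting and inspect the tube seal or pump tubing, then clean or replace the sample probe.
- If flow is normal, run fresh, well-mixed beads and check the threshold and gates, since a dirty flow cell can push events out of them.

Tuesday's data are probably recoverable. Multiply each concentration by the usual bead rate divided by that sample's bead rate, provided the peaks are in their normal positions and the event rate is steady over time. Rerun any fixed spares to confirm.

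From now on, calculate concentrations from counting beads or a daily flow check, and ask that slurries go through a 35 µm strainer, with a cleaning cycle afterwards.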